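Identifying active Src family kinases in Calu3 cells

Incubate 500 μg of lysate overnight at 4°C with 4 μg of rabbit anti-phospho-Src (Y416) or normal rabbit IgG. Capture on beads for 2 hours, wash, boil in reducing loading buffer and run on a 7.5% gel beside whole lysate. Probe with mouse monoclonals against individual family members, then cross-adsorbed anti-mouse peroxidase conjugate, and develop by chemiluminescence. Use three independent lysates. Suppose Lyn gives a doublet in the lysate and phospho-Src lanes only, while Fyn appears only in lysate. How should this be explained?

Lyn runs at about 53 and 56 kDa, close to the reduced heavy chain of the precipitating antibody, and 4 μg of rabbit IgG is enough to give a band if the secondary recognises it. Here, however, the secondary is cross-adsorbed, and the normal IgG lane is blank despite containing the same amount of heavy chain. That lane also argues against Lyn sticking to beads or IgG. The Fyn blot shows no band from the same phospho-Src precipitate, and the doublet appears in whole lysate, which contains no rabbit antibody. The bands can therefore be read as the two Lyn splice isoforms.

Anti-phospho-Y416 recognises the conserved activation loop across the Src family, including phospho-Y397 in Lyn. The result indicates that Calu3 cells contain activation-loop-phosphorylated, active Lyn. Fyn is expressed, but its phosphorylated form is absent or below detection under these conditions. With the same pattern in all three lysates, record Lyn as an active Src family kinase in these cells and Fyn as present without detectable activation.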